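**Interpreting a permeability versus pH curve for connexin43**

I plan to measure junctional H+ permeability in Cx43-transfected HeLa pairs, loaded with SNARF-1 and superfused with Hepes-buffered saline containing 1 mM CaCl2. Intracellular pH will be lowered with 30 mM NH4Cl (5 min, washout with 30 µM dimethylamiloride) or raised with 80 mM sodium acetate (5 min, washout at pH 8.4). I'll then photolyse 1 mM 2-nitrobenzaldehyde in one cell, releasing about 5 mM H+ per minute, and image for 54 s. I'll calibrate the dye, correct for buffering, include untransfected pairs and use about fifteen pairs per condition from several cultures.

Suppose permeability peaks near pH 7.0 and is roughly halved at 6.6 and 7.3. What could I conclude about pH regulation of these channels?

You could conclude that Cx43-mediated H+ transfer depends on intracellular pH in a biphasic way, with an optimum near 7.0 and inhibition on both sides. The simplest model has two opposing processes: modest protonation favours opening, while further protonation favours closure. A mild acid load starting from 7.3 would therefore spread more readily to a neighbour, whereas a severe one would become partly confined.

The point that most needs weighing is that H+ crosses the junction mainly on mobile buffers, because free protons are only about 100 nM. Apparent permeability can therefore change with pH even if the channels do not. Your buffering correction addresses this, provided it uses the mobile share of buffering at each pH as well as the total. The alkaline limb is also difficult to explain through carriers alone. Halving permeability over just 0.3 units would require a steep loss of mobile buffering, whereas these buffers titrate broadly, and their share is unlikely to collapse between 7.0 and 7.3.

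Uncaging delivers about 4.5 mM H+ in 54 seconds. With a buffering capacity of roughly 15 to 25 mM per pH unit, the source cell would acidify by up to about 0.2 to 0.3 units. That smooths the curve and can shift its apparent position, but it would not turn a simple acid block into a peak. Plot permeability against the pH measured during each recording, and treat the optimum as approximate.

Negligible transfer in untransfected pairs would assign the flux to Cx43, and fifteen pairs per condition across several cultures should be reasonable for resolving twofold differences. The curve describes regulation in intact cells, so it leaves open whether protons act on the connexin itself or through an intermediate such as Ca2+.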